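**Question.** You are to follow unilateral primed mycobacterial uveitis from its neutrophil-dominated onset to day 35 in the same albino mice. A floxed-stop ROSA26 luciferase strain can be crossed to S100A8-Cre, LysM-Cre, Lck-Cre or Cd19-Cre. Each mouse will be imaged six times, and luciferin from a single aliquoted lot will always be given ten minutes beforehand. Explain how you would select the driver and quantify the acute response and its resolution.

**Model answer.** Inconsistent substrate timing, the familiar hazard of serial imaging, is dealt with by the fixed interval.

Keeping the animals alive, though, means that the organ is never measured in isolation. Everything nearby in which the driver has been active competes with it, so the most fitting cell marker need not give the clearest picture.

The lymphocyte drivers report the wrong cells for the onset. S100A8-Cre reports the right ones, but also lights up exposed skin. Possibly for that reason, it yields no trustworthy acute difference between eyes, and the early peak could be missed altogether.

I would select LysM-Cre for its contrast in the intact animal, an advantage known from experience with this model and not deducible from its specificity. At all six sessions I would shield the ears and snout, average three or four exposures, and divide the flux difference between eyes by flux from the crown fur. This keeps a general brightening from being counted as disease. In a pilot, the value should rise above baseline and shams, peak near day 2 and subside by day 35. Flow cytometry in companion mice would check that course and supply the neutrophil proportion, which this myeloid driver cannot give.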